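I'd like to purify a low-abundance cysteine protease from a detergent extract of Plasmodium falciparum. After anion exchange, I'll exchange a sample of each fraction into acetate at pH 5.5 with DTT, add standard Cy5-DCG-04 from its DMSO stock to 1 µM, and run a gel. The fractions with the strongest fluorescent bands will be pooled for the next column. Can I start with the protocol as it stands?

Most people would worry about the salt gradient distorting the labelling, but your buffer exchange puts every fraction on equal terms.

I would look instead at the use of a reagent built for living cells on material that contains none. A chemical group added to help entry is normally clipped off inside the cell. Once the cells are broken, that step may be inefficient, and the unprocessed reagent can mark proteins that you never meant it to.

Here that group is the probe's ethyl ester. In parasite extracts with scarce proteases, most of the bands it labels can be nonspecific, probably because it lacks the free carboxylate that helps seat it in the active site. Your brightest fractions could therefore contain plentiful bystanders, and you might pool those while discarding the enzyme.

Hydrolyse the probe to its free acid before screening. Mix 1 µl of 1 mM stock with 8 µl water and 1 µl of 100 mM NaOH, giving 10 mM NaOH and 10% DMSO, and leave it for one hour in the dark. Use it promptly, at 0.5 µl per 50 µl reaction. The benefit is known only qualitatively, so first try both forms on your starting extract, with and without 30 minutes of pretreatment with 10 µM E-64. The acid should keep the inhibitor-sensitive bands and weaken the rest. Then pool only fractions whose band disappears with E-64.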